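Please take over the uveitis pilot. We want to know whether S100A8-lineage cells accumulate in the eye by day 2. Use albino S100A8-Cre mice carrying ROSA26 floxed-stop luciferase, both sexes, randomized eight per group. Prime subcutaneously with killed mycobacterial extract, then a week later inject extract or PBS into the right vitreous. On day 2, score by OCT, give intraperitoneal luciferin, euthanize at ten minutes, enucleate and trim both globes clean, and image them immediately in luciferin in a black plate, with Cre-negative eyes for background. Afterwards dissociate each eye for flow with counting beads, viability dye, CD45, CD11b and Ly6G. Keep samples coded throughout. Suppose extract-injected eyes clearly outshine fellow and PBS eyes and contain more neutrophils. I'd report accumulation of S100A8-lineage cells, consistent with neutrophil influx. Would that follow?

An inflamed eye could glow more brightly without holding more labelled cells, so I am looking for ways that might happen here.

My first thought is light from elsewhere. S100A8-Cre labels myeloid cells in marrow and blood, and an injection can inflame the conjunctiva, so a signal from the living head would be hard to place. Imaging trimmed, isolated globes removes the skull and surrounding tissues from view. Albino eyes also avoid absorption by melanin, and Cre-negative eyes cover background and leaky reporter expression.

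Substrate delivery deserves more weight. Uveitis opens the blood-ocular barriers, so more intraperitoneal luciferin could reach an inflamed eye, and neither fellow nor PBS eyes would expose that. The luciferin bath may narrow the difference, although I would not assume it equilibrates an intact globe immediately. This would matter if brightness were converted into a fold change in cell number. However, the claim is only that cells accumulate, and bead-based neutrophil counts from the same eyes do not depend on luciferin, oxygen or ATP.

Could resident cells simply be making more S100A8? After recombination, luciferase is driven from ROSA26, so it no longer tracks S100A8 expression. Some cells might newly recombine, and some monocytes may be labelled, but neither explains away additional Ly6G-positive cells, and the wording does not attribute all the light to neutrophils. Blood retained in dilated vessels could add a few cells, although the eye's small blood volume makes that an unlikely source of a clear increase, and OCT provides a view of cells in the ocular chambers. Needle injury and systemic priming are shared by the PBS group.

Given the result you describe, I am fairly confident the conclusion follows, and the risk of an artefact producing both the light and the counts is low. I would run the pilot as planned and report accumulation of S100A8-lineage cells by day 2, consistent with neutrophil influx.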